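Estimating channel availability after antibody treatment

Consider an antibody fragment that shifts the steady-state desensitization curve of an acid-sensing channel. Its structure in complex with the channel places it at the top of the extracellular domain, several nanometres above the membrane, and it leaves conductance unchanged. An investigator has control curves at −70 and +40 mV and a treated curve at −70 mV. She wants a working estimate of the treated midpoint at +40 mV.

A gating shift can fade with depolarization when it depends on a charged blocker lodged within the membrane's electric field, as appears to happen with amiloride on ASIC3. This fragment binds well outside that field and leaves the pore clear. Its location also comes from a structure, so it does not rest on a mutation that might merely disturb gating. The usual calculation is therefore appropriate. Take the control-minus-treated midpoint difference at −70 mV and subtract it from the control midpoint at +40 mV, keeping solutions and fragment concentration the same.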